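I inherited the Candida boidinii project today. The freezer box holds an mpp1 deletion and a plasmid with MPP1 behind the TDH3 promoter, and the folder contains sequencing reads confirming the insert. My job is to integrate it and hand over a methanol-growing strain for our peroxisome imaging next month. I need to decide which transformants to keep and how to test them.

My instinct is to keep single integrants, but I should expect no methanol growth from those. TDH3 cannot match induced native MPP1, leaving alcohol oxidase and DAS underexpressed. Even three copies may give only slow growth, and I cannot count on a normal response to methanol concentration.

I will verify strains with one, two and three copies and compare their transcripts with a native-promoter complement through four hours of induction. Then I will monitor growth and formaldehyde for several days. I will keep the lowest dosage matching the control on both, or otherwise use the native promoter.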